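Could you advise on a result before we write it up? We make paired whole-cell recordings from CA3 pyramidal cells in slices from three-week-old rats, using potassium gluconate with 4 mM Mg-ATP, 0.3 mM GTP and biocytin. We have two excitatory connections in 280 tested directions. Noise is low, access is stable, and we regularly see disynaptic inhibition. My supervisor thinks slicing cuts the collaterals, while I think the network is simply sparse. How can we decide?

Test a third explanation first: the recording may be silencing connections. Pipettes approaching under positive pressure spill internal solution, and its ATP and GTP may suppress transmission before you break in. Clean traces cannot exclude this, and inhibition can remain healthy. In rat CA3, standard patching can yield 1% or less where nucleotide-free patching or imaging finds 4–5%.

1. Make the solution comparison your priority. Interleave your usual internal with one lacking ATP and GTP, in separate slices matched for age, temperature, subregion and cell spacing. Allow roughly 500 directions per condition to distinguish 1% from 4%. Limit pressure and repeated approaches, and watch for rundown without nucleotides.
2. Divide connections by tested directions for each solution, then divide the nucleotide-free rate by the standard rate. Obtain intervals that allow for clustering by animal. A ratio clearly above one indicates masking.
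3. Trace your biocytin fills. Frequent axon-to-dendrite contacts between apparently unconnected cells argue against cut collaterals, although not every contact is a synapse.
4. If possible, check without pipettes. Image a sparse, soma-targeted voltage indicator at 1 kHz at room temperature. Use only cells with at least ten spontaneous spikes as sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.
5. Accept responses that start within about 2 ms, rise quickly and decay slowly. Drop noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Confirm that responses are absent in unconnected neighbours and vanish under AMPA receptor blockade. Expect to miss weak connections.

The evidence for masking comes from one laboratory, and the spill mechanism is unproven, so measure the effect instead of applying a correction. Until then, report a detection rate of 0.7%, state your internal solution, and claim neither sparseness nor slicing damage.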